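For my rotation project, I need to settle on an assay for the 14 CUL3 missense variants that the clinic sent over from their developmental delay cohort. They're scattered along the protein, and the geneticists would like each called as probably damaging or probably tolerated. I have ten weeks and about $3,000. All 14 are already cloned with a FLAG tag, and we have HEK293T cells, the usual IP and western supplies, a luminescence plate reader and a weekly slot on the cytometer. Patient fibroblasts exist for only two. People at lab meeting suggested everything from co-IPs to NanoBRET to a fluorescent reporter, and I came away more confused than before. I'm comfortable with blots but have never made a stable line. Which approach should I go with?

I'd use a transient rescue assay with an NRF2-responsive ARE luciferase reporter. Working CUL3 lowers the signal, so it can detect defects anywhere along the protein, and you won't need a stable line.

1. Spend weeks 1 to 3 on controls. Deplete CUL3 with 10 to 20 nM siRNA against the 3' UTR, checking that your constructs lack it. Next day, transfect ARE firefly, Renilla and FLAG-CUL3 in 96-well plates, then read 48 hours later. Compare empty vector, wild type and neddylation-deficient K712R, choosing the lowest wild-type dose that rescues, since excess hides mild defects.
2. In weeks 4 to 7, test all 14 in triplicate on three separate days, with FLAG blots for expression. Set cutoffs using a few known benign and pathogenic variants.
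3. Use the remaining weeks for KEAP1 and RBX1 co-IPs on abnormal variants, and for the report. Normal binding doesn't clear a variant, since even a conservative change outside the known interfaces may weaken the adaptor's hold on substrate. For those that bind normally, briefly add MG132 to equalize NRF2, pull down KEAP1 and compare NRF2 recovered per KEAP1 with variant, wild type and empty vector.

Allow roughly $2,000 for reagents. If rescue isn't reproducible by week 4, fall back on co-IPs, including that NRF2 binding test, and neddylation blots, calling normal results inconclusive. NanoBRET is better for quantifying one interaction, and a fluorescent reporter pays off with many more variants. Save the fibroblasts for confirmation.

Tell the geneticists that "probably tolerated" means normal toward NRF2, since defects in splicing or other adaptors could be missed, and leave intermediate results uncalled.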